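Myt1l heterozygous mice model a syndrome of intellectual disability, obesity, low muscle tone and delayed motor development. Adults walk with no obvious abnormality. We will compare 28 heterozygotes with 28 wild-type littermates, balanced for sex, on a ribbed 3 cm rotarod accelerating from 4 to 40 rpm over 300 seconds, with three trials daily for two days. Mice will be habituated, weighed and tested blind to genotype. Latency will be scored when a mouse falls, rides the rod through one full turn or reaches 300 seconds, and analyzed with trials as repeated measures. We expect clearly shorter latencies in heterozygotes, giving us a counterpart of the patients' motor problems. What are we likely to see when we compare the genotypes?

Your numbers give about 80% power for a difference of three quarters of a standard deviation, so a large deficit is unlikely to be missed. Littermates, sex balance and blinding cover the usual biases, and acceleration to 40 rpm should keep most trials below the ceiling. What matters next is whether this task draws on what is wrong with these mice.

Delayed motor development need not leave an adult coordination deficit, and normal walking argues against a gross one, although it cannot exclude something subtle. Low tone, with any accompanying weakness, is the more plausible lasting problem. Staying on top of a rotating rod, however, mostly requires well-timed steps and fairly little force.

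The ribs matter here. Besides preventing slips, they provide footholds, which should help a mildly weak mouse keep pace. They also let a mouse that can no longer keep pace hang on to a 3 cm rod and ride around. That is when strength would count most, since a wild type might cling while a heterozygote drops. But you stop the clock after one full turn, which takes only two to three seconds at 20 to 30 rpm. Two mice that lose their footing at the same speed will therefore score almost identically, however different their grip. The rule is right for measuring coordination, but it removes much of the advantage you might expect wild types to have.

Could something else separate the groups? Slower learning might flatten the heterozygotes' improvement over six trials, but intellectual disability does not necessarily imply poor motor learning. Obesity is a more direct route, because heavier mice tend to fall sooner. If your heterozygotes are heavier at testing, you could see a modest reduction that says little about the patients' motor problems.

You are therefore most likely to see both genotypes improve across trials, with broadly overlapping latencies and little or no difference once weight is considered. That would not show that their motor function is normal. Run the rotarod as a coordination test, reporting it with and without adjustment for weight, and add grip strength in the same animals as a closer, though still indirect, counterpart of the patients' low tone.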